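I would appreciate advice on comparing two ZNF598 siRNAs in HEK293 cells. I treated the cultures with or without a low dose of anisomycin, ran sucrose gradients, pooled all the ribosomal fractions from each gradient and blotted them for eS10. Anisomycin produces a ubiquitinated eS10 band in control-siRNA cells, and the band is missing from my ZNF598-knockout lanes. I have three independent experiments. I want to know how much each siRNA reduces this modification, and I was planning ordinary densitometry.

Your band arises when ZNF598 recognises collided ribosomes and attaches ubiquitin to eS10, which slows that protein's migration through the gel. Its intensity reflects the balance of ubiquitin addition and removal at harvest.

Trouble comes in these experiments when people score halfmer shoulders on the absorbance trace, since anisomycin induces those with or without ZNF598. You are measuring a direct product of the ligase, and it disappears in your knockout, so ordinary densitometry is appropriate.

Use exposures within the detector's linear range and subtract local background. For each lane, divide ubiquitinated eS10 by the sum of modified and unmodified eS10. Subtract the matching untreated value to obtain the induced signal. The percentage reduction is 100 × (1 − induced signal with siRNA/induced signal with control siRNA). Calculate this within each experiment and report the mean and spread across the three.

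Keep a deubiquitinase inhibitor in your lysis buffer, and confirm knockdown with a ZNF598 blot. Describe the outcome as reduced eS10 ubiquitination, since the blot does not measure splitting itself.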